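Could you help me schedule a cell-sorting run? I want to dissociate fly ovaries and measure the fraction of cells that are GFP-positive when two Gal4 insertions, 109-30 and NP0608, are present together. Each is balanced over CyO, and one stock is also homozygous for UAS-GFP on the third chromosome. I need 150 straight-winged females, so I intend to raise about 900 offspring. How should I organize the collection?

Hold off on booking the sorter, because that cross should give few or no straight-winged females. The 109-30 driver sits in *sickie* (*sick*), NP0608 is a lethal allele of that gene, and the two fail to complement. The published description is brief and leaves room for survivors, but you cannot plan on the one third behind your figure of 900.

I would organize the work this way.

1. Cross each driver separately to the same UAS-GFP reporter stock.
2. Collect daughters carrying driver and reporter, and sort the two sets of ovaries as separate samples. This gives each driver's labeled fraction, although it does not measure their overlap.
3. If you later substitute another driver to get two into one fly, first identify both host genes. Then make a small cross of the CyO stocks and count wings. Full viability gives one third straight, with a chance of (2/3)^n of seeing none among n adults. Check that those flies are healthy before expanding.

For this run, book the instrument around the two separate reporter crosses.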